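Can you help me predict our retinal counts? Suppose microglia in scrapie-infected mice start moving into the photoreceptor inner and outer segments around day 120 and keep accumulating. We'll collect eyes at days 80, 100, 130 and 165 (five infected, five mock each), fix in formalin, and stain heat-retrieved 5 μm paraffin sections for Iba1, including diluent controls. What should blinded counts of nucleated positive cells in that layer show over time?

Iba1 staining marks a cytoplasmic protein of microglia and macrophages. The inner and outer segments normally contain no nuclei, so a stained cell body there stands out. Pigment or outer-segment autofluorescence could add signal, depending on detection method, but would appear in diluent controls and rarely resemble a nucleated cell. Recruited macrophages would also stain, which limits claims about cell origin without changing the expected trend. Without any migration, infected eyes should show only the occasional cell seen in mocks.

Photoreceptor degeneration could make the layer thin and hard to delimit by day 165, and shrinkage would inflate counts per unit area. Counting per length of retina, between the outer nuclear layer and pigment epithelium, largely avoids this. Only near-total collapse would prevent cells from being assigned to that zone, and it would be evident on the slide.

Counts should therefore be near zero in both groups at days 80 and 100, above mock levels in infected mice at day 130, and higher again at day 165, while mocks stay near zero. The day 130 rise may be modest and uneven. This schedule would place onset between days 100 and 130 without pinpointing day 120.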